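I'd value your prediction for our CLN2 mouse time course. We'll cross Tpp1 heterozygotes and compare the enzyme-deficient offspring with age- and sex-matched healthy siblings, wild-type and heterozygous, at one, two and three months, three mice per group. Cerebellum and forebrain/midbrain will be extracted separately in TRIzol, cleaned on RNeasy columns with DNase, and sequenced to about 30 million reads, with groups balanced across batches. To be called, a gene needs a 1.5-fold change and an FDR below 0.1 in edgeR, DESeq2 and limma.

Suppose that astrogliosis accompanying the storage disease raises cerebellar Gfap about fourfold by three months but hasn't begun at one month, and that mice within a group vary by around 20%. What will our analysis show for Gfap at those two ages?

My main question is whether three mice per group can satisfy all three methods. Variation of 20% is roughly 0.28 on a log2 scale, giving a standard error near 0.23 for the difference between groups. A fourfold rise is 2 log2 units, or eight to nine standard errors, and is far above the 0.58 needed for the fold-change cutoff. Gfap is well expressed in cerebellum, so counting noise at 30 million reads adds little. All three methods share variance information across genes, and an effect this large should survive their FDR corrections.

I also wonder whether heterozygotes could raise the control baseline. They would need substantial gliosis to hide a fourfold change, but the disease is recessive and carriers retain ample enzyme, so I dismiss that.

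At three months, I expect cerebellar Gfap to be called upregulated by edgeR, DESeq2 and limma, with an estimate near fourfold, roughly between three and five and a half. At one month, I expect a ratio near one and no call, since a chance 1.5-fold difference would be uncommon and would still have to pass all three FDR tests.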